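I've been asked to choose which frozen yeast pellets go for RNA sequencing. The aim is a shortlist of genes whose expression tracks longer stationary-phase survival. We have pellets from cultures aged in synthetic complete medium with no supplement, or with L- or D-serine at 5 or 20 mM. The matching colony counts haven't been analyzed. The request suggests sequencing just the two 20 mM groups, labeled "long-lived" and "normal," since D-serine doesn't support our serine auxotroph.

Ordinarily I'd contrast L with D, but that cancels any survival response they share. Being unable to feed an auxotroph doesn't make D-serine inactive. At 20 mM I expect those "normal" cells to outlive untreated ones, while falling short of L-serine. At 5 mM they probably match untreated.

Our strain could differ, so I'll first calculate L minus untreated, D minus untreated and L minus D lifespans at both doses, with confidence intervals. I'll also sequence the untreated and 5 mM pellets. Genes responding to both isomers stay eligible wherever both prolong survival.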